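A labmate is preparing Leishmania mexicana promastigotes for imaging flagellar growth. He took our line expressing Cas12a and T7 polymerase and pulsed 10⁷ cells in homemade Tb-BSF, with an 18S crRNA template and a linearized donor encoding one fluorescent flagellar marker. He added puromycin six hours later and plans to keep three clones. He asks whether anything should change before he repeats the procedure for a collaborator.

Drug-resistant clones arise from the small fraction of pulsed cells that integrate the donor, roughly one in 2,000 with Cas12a and Tb-BSF. That becomes limiting when a pooled library needs millions of founders, which calls for 10⁸ cells per cuvette and the Lonza Basic Parasite Nucleofector kit, with its roughly 20-fold higher efficiency. He has a single construct and wants three clones, while his transfection should supply thousands. He should repeat it unchanged, clone by dilution, and confirm integration and fluorescence as usual.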